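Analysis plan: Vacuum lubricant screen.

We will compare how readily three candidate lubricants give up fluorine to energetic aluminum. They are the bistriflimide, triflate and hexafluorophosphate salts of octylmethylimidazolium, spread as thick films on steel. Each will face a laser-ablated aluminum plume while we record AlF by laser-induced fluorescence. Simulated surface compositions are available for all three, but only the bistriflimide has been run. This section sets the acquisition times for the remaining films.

AlF yield can differ tenfold or more between anions with similarly exposed fluorine, so measured responses will set our times. For triflate, we will provisionally use a signal ratio to bistriflimide of r = 0.07–0.10. That range comes from one apparatus, and we will check it by alternating the films at equal, high fluence. Hexafluorophosphate will get its own pilot, designed to detect a signal more than tenfold below the simulation's prediction. We will then multiply the reference time by 1/r if signal shot noise dominates, or by 1/r² if background dominates.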